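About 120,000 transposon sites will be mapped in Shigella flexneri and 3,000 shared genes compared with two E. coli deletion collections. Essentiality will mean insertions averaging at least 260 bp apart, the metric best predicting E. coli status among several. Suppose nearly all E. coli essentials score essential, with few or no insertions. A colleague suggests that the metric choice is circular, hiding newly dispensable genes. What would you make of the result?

Let's start with what the metric needs. It is tuned against E. coli deletions, so it assumes that insertions usually destroy function, that they are dense enough for gaps to mean something, and that most genes keep their status. Shigella is phylogenetically within E. coli, with very similar gene structure. With 120,000 sites in about 4.6 Mb, we get roughly one per 40 bp, or 25 in a typical dispensable gene, against about four at the cutoff.

Could tuning hide changes? It could shift borderline calls, but choosing among several metrics across 3,000 genes gives us very little freedom to fit individual genes. A newly dispensable gene should fill with insertions whichever metric we choose. We instead see few or none, and that observation precedes any scoring.

Could those genes be empty by chance? A 150 bp gene expects only about four hits, so short or poorly targeted genes may be ambiguous, but that cannot explain hundreds of depleted genes.

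We should therefore accept that E. coli essentials have rarely become dispensable in this strain under these conditions, allowing that very slow growth also scores as essential. The circularity slightly flatters the quoted prediction accuracy but does not produce the result. We can inspect the few exceptions for insertions confined to gene ends or dispensable domains.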